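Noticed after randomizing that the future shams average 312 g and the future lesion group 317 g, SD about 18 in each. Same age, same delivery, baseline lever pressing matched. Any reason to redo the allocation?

No, keep the allocation. A 5 g difference is under 2% of body weight and less than a third of a standard deviation, which is ordinary for randomized groups. Age, delivery and baseline lever pressing already match, and those matter more here.

Record the allocation method and baseline values, then go ahead, interleaving sham and lesion surgeries across days so that group isn't confounded with order. If you're restricting food, set each rat's target from its own free-feeding weight.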